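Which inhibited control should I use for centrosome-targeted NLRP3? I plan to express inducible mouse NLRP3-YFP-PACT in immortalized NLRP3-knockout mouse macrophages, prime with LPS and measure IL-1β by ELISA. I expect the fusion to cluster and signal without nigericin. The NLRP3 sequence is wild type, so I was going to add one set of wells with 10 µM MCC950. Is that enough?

Expect little or no inhibition in those wells. This clustered, trigger-free fusion resists MCC950 at up to 10 µM, even with an intact binding site and drug present before expression. That resistance does not show that signaling bypasses the NACHT domain.

Oridonin at 0.5–2.5 µM, CY-09 at 1.56–6.25 µM and RRx-001 at 0.1–0.5 µM all suppress it dose-dependently. Add the drug 30 minutes before LPS and inducer, collect supernatants about 11 hours later, and report IL-1β as 100 × treated/vehicle. Make one of these three your inhibited control.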